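Whatever is lightly attached to a sample is at risk whenever the sample is digested, extracted or separated. Afterwards, its absence is easily taken for a property of the sample.

Heart tissue cultured without serum can yield far fewer cells after its first enzymatic harvest. The tissue looks exhausted, although cells still emerge. The enzyme has probably removed the fibronectin coating that they need to grip the dish.

Similarly, proteins made in cell extract are sometimes precipitated and dissolved in urea to help them enter mitochondria. Those with strong targeting signals can instead enter less well, probably because accompanying helper proteins are lost. Each step seems to discard something that nobody meant to touch.

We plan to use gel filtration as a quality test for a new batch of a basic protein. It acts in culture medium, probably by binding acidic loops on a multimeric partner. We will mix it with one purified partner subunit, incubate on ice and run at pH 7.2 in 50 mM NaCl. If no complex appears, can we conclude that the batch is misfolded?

The verdict rests on one unsupported contact lasting through a separation, and such contacts can break in perfectly sound material. The basic protein is as losable as the coating or the helpers: ions mask its attraction, and the column carries it away. We could discard a good batch. Adding more afterwards, as with fibronectin, would not repair this test, so binding needs protection throughout.

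A pair that functions in medium can need about 5 mM NaCl on a column, with 10 mM already too much. Treat these figures, drawn from one complex, as starting points.

1. Dialyse both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and use it for running.
2. Mix with the smaller in twofold excess for five minutes on ice, checking for precipitate.
3. Compare co-elution with single-protein runs. Accept adsorption of free basic protein, and recover it with high salt.
4. Cross-check by native mass spectrometry near 5 mM ammonium acetate before judging the batch.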